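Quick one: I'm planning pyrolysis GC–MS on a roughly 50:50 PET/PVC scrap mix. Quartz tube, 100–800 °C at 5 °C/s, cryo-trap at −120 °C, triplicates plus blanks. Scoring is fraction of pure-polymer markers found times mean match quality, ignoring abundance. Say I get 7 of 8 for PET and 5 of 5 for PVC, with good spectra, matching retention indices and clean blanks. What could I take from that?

With that pairing, the thing to think about is HCl. PVC releases it from around 300 °C, before PET decomposes, and it can attack the ester links and divert some PET products into chlorinated compounds such as chloroethyl esters. That can shift peak sizes considerably and might explain your missing marker. But your score ignores abundance, so a marker only has to remain identifiable, and seven of eight have. At roughly 50:50, neither polymer is anywhere near its detection limit.

So I'd take it as a confident identification of both PET and PVC. PET can also supply some simple aromatics, such as benzene, but the full PVC set alongside a nearly complete PET set, with matching retention indices and clean blanks, is what this blend should give. Your scores would be 0.875 times the mean match quality for PET and 1.0 times it for PVC. Those describe how completely each fingerprint was recovered and say nothing about proportions, so report both polymers as present and note which PET marker was absent.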